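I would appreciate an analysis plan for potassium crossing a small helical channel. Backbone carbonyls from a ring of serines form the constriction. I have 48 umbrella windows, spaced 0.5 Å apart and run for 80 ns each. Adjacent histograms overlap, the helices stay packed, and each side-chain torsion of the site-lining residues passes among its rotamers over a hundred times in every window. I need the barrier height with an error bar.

Run ordinary WHAM on all the windows together, with no added restraints. Backbone sites need extra care when a lining residue changes rotamer only rarely. Its side chain can then control ion binding without contacting the ion, and unequilibrated windows can lose a real minimum. That calls for one restrained map per rotamer, followed by torsional profiles at fixed occupancies. Your torsions exchange over a hundred times per window, so your sampling already averages over them.

First, discard the initial part of each window during which the ion's position or hydration is still drifting. Solve WHAM with the actual centers and force constants, tightening the tolerance until the curve stops changing. Set the bulk-water plateau to zero, and state whether you measure the barrier from bulk or from the preceding well.

For the error bar, resample each window in blocks several times longer than its correlation time, repeat WHAM, and take the standard deviation of the barriers. Finally, compare the first and second halves of production, and extend the runs if they differ beyond their uncertainty.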